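When does collecting more data fail to help? Consider primers used to survey one diatom genus. In Arctic water they also amplify an outsider whose product looks the right size. Every sample containing it gains a false species, however many samples are run.

Or consider timing chromosome separation in yeast meiosis by the release of Cdc14 protein. In certain checkpoint mutants, release often precedes separation, for reasons still unknown, and filming more cells just repeats the early call. Both errors are built into what the marker is assumed to mean.

Exercise

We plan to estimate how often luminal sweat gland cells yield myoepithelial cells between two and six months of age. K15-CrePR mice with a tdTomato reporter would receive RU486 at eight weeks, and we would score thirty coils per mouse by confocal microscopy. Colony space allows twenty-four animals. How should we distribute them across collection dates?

Solution

First ask whether the marker is exclusive under these conditions, because any other cells it selects will bias every replicate alike. Here the promoter replaces the primers or Cdc14, and the mature gland is the unfamiliar setting. Myoepithelial cells marked at the outset would be counted as conversions, giving a precise overestimate. Unlike a foreign PCR product, they can't be recognised later, since true converts would look the same.

The schedule therefore starts earlier. K15 seems to broaden with age, so induction on postnatal days 5–9 can spare myoepithelium while even a two-day adult pulse may not. As this isn't a uniform finding, reserve three mice to check adult induction. Induce twelve on days 5–9, collecting four each at days 22, 60 and 180. House nine vehicle controls separately, three per date. Continue beyond day 22 only if myoepithelial cells make up nearly none of the labelled coil cells, and count only a rise from day 60 to 180 that exceeds leak.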